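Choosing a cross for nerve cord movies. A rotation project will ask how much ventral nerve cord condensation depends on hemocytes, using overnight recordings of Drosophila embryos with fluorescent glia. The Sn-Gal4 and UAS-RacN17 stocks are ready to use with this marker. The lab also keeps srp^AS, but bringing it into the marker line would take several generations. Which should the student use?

1. Cross srp^AS into the marker line, despite the delay. These embryos lack hemocytes, and their cords shorten less than normal. Sn-Gal4 with RacN17 traps living hemocytes in the head and can almost stop shortening, which overstates the requirement.

2. Check both head and cord with a hemocyte marker. A bare cord alone cannot distinguish absent cells from trapped ones, which can keep secreting and signaling.

3. Record age-matched mutants and controls over the same interval. Calculate fractional shortening as (starting length − final length) / starting length, so that initial size is taken into account.

4. If you hope to use RacN17 later, first image about ten embryos each from the control, trapped and mutant groups. Score cell location, shortening and damage, since qualitative evidence shows that trapping can herniate the gut and deform the cord. Accept the block as a substitute only if it matches removal.

5. Report the mutant's deficit as the effect of losing all hemocyte functions. Because removal neither isolates collagen nor guarantees an unbiased estimate, keep your claim to that.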